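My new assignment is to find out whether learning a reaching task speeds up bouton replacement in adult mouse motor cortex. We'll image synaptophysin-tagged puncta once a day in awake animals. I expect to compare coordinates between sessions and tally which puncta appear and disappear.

That tally assumes puncta stay put. During development, even large ones can move, and splits and merges occur within minutes, so surviving puncta can be scored as replaced. Whether awake adults show this is unsettled, so I'll check.

I'll film for 30 minutes, one stack every 30 seconds, then match the endpoints by coordinates and compare with frame-by-frame tracking. Daily matching is acceptable if false turnover is negligible there and over several hours. Failing that, I'll track individuals only in movies and report net change in puncta per volume across training.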